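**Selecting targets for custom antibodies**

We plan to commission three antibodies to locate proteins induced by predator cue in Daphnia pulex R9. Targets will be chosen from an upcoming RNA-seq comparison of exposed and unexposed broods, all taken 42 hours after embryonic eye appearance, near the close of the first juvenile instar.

Ordering from the top hits risks buying antibodies against proteins the cue never induced. R9 broods this old form two expression groups, likely differing in molt progress, and treatments can fill them unequally.

1. Sequence broods separately so that the groups stay visible.
2. Color a principal component plot by treatment and the premolt markers kkv and nvd1 to reveal imbalance.
3. If treatments overlap in marker levels, run a marker-adjusted comparison within one group to compare like with like.
4. Report uncorrected hits too, since correction can lose real ones. Order first from targets on both lists.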